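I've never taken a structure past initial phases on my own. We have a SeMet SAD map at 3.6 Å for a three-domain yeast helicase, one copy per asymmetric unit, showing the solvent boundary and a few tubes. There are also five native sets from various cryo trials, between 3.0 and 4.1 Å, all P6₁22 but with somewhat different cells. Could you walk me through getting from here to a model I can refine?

I would use cross-crystal averaging, because natives with different cells sample the molecular transform differently and can carry weak phases out towards 3.0 Å. First, though, try placing AlphaFold domains individually in the best native with Phaser, which could save most of the work.

1. Reprocess all six sets, checking anisotropy and keeping different cells separate. Compare them pairwise: amplitude R factors around 10% mean little new information, while 20% or more is promising if it isn't just noise. Assign consistent free flags now.
2. Complete the selenium sites in Phaser, and confirm P6₁22 against P6₅22 by comparing density-modified maps. Keep the unmodified Hendrickson-Lattman coefficients for averaging.
3. Dock the predicted domains into the SAD map with MOLREP's phased search, using the seleniums as methionine markers. Failing that, place ideal helices in the tubes.
4. Make a mask for each domain, about 3 Å beyond the atoms or drawn around the density, and remove overlaps. If you can't yet separate the domains, use one overall mask.
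5. Start with a native whose cell is close to the SeMet cell (1 to 2% off can suffice), even if it diffracts worse. A much shrunken cell can mean the domains have moved, which a crude mask and single operator cannot follow.
6. Run DMMULTI or phenix.multi_crystal_average from near-identity operators, starting around 5 Å and extending gradually over 100 or so cycles with operator refinement. Correlations should rise, but new helices and connections are better evidence. If one domain lags, redo its mask and operator.
7. Locate each domain in the other natives by rigid-body refinement or, for larger cell changes, by molecular replacement with its improved, cut-out density. Helicase domains often shift, so each needs its own operator. Average again with these sets included.
8. Build into the sharpened 3.0 Å map with Coot and Buccaneer or ModelCraft, checking the register against the selenium positions. Update the masks and average again.
9. Refine with secondary-structure and reference-model restraints, grouped B factors and one TLS group per domain. An Rfree near 0.30 or below is a reasonable goal.

If the natives prove too similar to help, feed your partial model into MR-SAD and alternate building with rephasing. If that stalls, merge more SeMet data or try a tantalum bromide soak.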